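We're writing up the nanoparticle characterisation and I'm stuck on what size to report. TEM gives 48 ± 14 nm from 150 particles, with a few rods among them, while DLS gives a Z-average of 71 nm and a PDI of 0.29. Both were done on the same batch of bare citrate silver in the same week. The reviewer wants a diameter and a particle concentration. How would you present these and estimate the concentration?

Report the TEM value as the diameter and give DLS alongside it. For example: "Particles were predominantly near-spherical, with a TEM diameter of 48 ± 14 nm (mean ± SD, n = 150) and occasional rods. DLS gave a Z-average hydrodynamic diameter of 71 nm (PDI 0.29)." Add a histogram and the rod percentage, and state how the rods were measured and whether they were included.

The two results are compatible. DLS is intensity weighted, so the larger particles, rods and any small aggregates pull it upwards, and a distribution as broad as yours can explain most of the gap.

For concentration, divide the silver mass per volume by the mean particle mass. Ideally, measure silver by ICP-OES or ICP-MS after nitric acid digestion, subtracting the dissolved silver in an ultrafiltrate. Otherwise, use the precursor amount and final volume, and state that you assumed complete reduction and no losses.

Calculate the mean particle mass as density × π/6 × the mean of d³, using 10.49 g/cm³. Cube each TEM diameter before averaging, because cubing the mean would overestimate the concentration by about 25% here. Your summary figures give a mean d³ of roughly 139,000 nm³, or 7.6 × 10⁻¹⁶ g per particle. If your preparation contains 1 mM silver (108 mg/L), that is about 1.4 × 10¹¹ particles/mL, or 0.23 nM, which you can scale to your actual silver content. Treat the rods as cylinders if they contribute appreciable volume, and keep the DLS diameter out of this calculation.

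Present the result as an estimate, to two significant figures at most, since a 10% diameter error shifts it by about 30%. UV-visible extinction with a published coefficient for that size gives a rough cross-check, although polydispersity limits it. If the reviewer wants a direct count, use nanoparticle tracking analysis or single-particle ICP-MS.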